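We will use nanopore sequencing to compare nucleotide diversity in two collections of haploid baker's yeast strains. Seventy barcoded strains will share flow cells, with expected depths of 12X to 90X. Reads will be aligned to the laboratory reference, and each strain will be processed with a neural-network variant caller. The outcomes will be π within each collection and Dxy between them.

Depth will vary more than sevenfold, which invites keeping only universally called sites. In individually called haploid flies sequenced with short reads, that strips out variation while deceptively flattening depth trends. Nanopore calls need their own check.

After masking each strain for quality, we will divide pairwise differences by jointly covered, called sites, including invariant ones. We will plot within-collection and reference distances against depth, filtered and unfiltered. If filtering reduces either, we will drop it. If unfiltered distances rise, we will retain strains beyond the bend and replot. If neither occurs, the pipeline stays.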